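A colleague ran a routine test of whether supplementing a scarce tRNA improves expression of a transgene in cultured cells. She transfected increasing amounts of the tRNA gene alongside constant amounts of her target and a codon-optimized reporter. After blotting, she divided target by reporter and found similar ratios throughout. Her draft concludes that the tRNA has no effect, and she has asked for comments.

Dividing by a co-transfected reporter is customary, but a flat ratio also appears when both proteins rise together. Decoding rules cannot exclude this, since tRNA-Thr(UGU) increases optimized GFP in HEK293 cells despite its near absence of matching codons. Other combinations may or may not respond, so hers needs checking.

She should divide target and reporter separately by total protein, express each relative to its value without added tRNA, and average independent transfections. She should also titrate the tRNA against the reporter alone. Until then, her ratio shows only that the two respond similarly.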